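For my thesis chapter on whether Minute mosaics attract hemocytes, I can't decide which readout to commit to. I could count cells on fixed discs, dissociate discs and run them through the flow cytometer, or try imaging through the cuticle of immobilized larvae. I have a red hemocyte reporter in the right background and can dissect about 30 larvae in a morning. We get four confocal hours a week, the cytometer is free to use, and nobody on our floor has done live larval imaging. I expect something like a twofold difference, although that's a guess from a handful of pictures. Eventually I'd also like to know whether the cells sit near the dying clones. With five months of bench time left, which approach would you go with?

I'd commit to fixed discs, because they give you both counts and position relative to dying clones. Cytometry loses position, and with so few hemocytes per disc you would need large pools. Live imaging could take much of your five months to establish.

1. Spend two weeks piloting about ten discs per genotype, with Dcp-1, DAPI, your clone marker and the red reporter. Use non-Minute mosaics as controls, and match developmental stage because Minutes are delayed.
2. Calibrate washing, starting with three or four gently rotating 10-minute washes. Too little leaves loose hemocytes that mask recruitment, while rough washing strips recruited cells too. This may not hold in every lab, so compare both genotypes after zero to five washes and after full Dcp-1 staining. Keep a protocol that gives low, consistent control counts without stripping both groups.
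3. Set your sample size from the pilot's variability, allowing for a 1.5-fold effect in case twofold is optimistic. Provisionally budget 25 to 30 larvae per genotype, one disc each, across at least three independent crosses.
4. Dissect both genotypes together, wash identically and mount with spacers. At 20x with 2 µm steps, allow five to ten minutes per disc, or roughly 25 to 45 discs a week.
5. Count blind, reporting wash-resistant hemocytes per disc and per area. Then compare their distances to Dcp-1-positive cells with those of random points on the same disc surface.

If hemocytes withstand the staining, image all four channels from the start, so the proximity analysis needs no new samples. If confocal time gets tight, do total counts on a widefield microscope. The cytometer is useful for checking whether Minutes simply have more circulating hemocytes, while live imaging is only worthwhile if arrival time becomes your central question.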